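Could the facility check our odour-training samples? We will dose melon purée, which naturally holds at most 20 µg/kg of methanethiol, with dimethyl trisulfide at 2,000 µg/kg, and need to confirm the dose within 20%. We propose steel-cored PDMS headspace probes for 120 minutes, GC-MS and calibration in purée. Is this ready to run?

Your sampler will meet a reactive compound along with the target, and sampling can sometimes turn one into the other. Steel-cored probes, even with carbon coatings, can miss methanethiol and may overstate trisulfide, possibly by oxidising the thiol. Reports are mixed, so someone measuring the fruit's native profile should check with a thiol-only spike. For that job we would suggest a thin film and one glass-jacketed PDMS bar, sharing a static headspace for 150 minutes at 40 °C and desorbed together.

In your samples, however, conversion is capped by the thiol available. Each trisulfide molecule needs two methanethiols, so even complete conversion would add only about 26 µg/kg. That is just over 1% of your dose, far inside your tolerance. Send the samples, and we will use the probes as proposed.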